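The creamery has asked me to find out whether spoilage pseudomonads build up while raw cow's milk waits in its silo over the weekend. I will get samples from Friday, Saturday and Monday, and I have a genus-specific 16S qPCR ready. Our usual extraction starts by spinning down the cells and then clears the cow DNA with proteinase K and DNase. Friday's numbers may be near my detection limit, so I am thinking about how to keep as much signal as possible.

Casein clots with the bacteria when untreated milk is spun, and briefly adding EDTA afterward does not restore the signal, whatever the chelator arithmetic says. With host depletion, I could lose almost two cycles, leaving a third or a quarter as much.

So every 45 mL gets 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE before I spin, on all three days. That expectation comes from sparse evidence on total 16S, so I will try both orders on replicate portions of one milk with my own assay.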